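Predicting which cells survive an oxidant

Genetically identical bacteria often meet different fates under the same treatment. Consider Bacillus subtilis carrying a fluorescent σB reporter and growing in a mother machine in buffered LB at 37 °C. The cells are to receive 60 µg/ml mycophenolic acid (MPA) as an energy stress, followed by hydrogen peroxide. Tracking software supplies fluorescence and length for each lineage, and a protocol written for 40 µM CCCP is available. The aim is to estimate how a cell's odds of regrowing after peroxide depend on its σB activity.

The estimate is useful only if σB activity is measured after it has developed. With 40 µM CCCP, the reporter reaches half its maximum in about 20 minutes, peaks and falls. With 60 µg/ml MPA, it needs about 190 minutes to get halfway and then remains high. Borrowing the CCCP protocol would therefore relate survival to little more than baseline fluorescence. MPA priming takes hours, and the experiment should be built as follows.

1. Time the passage of dye from pump to cells. Subtract this delay from every intended arrival time to obtain the switch time.
2. After loading stationary-phase cells, allow 10–12 hours for uniform exponential growth.
3. Record a pilot with MPA alone, at 10-minute intervals for at least 10 hours. At each frame, compute F = (mean signal − baseline)/(maximum − baseline).
4. Deliver peroxide once F stays above about 0.9. If no pilot is possible, allow 6–8 hours from MPA arrival, bearing in mind that this range is extrapolated. For arrivals at 0 and 450 minutes with a 40-minute delay, switch at −40 and 410 minutes.
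5. Confirm that the mean trace is level from 400 to 440 minutes. Average those five frames for each lineage and subtract its own pre-stress baseline.
6. Fit a logistic regression of regrowth on this score. Repeat it without dying or crowded lineages, identifying them only from frames taken before peroxide arrives.

Interpretation requires DMSO and ΔrsbP controls and a record of elongation, because prolonged nucleotide depletion might change survival without σB. If the blue-light sensor YtvA is intact, add a control that is only imaged.

The quoted times come from a single setup with ytvA-deleted cells. A different dose or device calls for a fresh pilot.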